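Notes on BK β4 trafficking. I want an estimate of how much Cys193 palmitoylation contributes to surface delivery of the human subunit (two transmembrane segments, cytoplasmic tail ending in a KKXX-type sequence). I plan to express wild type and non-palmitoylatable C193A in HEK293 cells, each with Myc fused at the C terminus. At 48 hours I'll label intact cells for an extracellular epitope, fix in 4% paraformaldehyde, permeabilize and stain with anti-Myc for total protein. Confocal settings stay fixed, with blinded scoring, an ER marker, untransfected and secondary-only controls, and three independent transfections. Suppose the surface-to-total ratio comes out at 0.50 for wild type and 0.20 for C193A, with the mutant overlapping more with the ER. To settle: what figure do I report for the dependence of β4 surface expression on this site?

Let's start with the arithmetic: 0.20 over 0.50 is 0.40, so the mutant shows 60% less surface expression. Now let's draw the tail to see which protein that describes.

A KKXX signal works only at the extreme C terminus, because COPI recognises the lysines together with the free terminal carboxylate. Once we append Myc, the lysines sit ten or more residues further in, so we should expect retrieval to the ER to be largely lost in both constructs.

Does sharing the tag cancel this out? It would only if palmitoylation and retrieval acted independently, and both act on the same short tail. With retrieval intact, wild type might be held back so strongly that the difference shrinks, or palmitate might counter retrieval and make the difference larger. The mutant's ER overlap supports an export defect, but cannot distinguish these cases.

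So we can report a 60% reduction for C-terminally tagged β4 with its retrieval signal presumably masked, but we have no figure yet for native β4. To get one, we repeat the comparison with the natural C terminus free, using untagged protein or a validated tag in the extracellular loop, and stain that epitope before and after permeabilization.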